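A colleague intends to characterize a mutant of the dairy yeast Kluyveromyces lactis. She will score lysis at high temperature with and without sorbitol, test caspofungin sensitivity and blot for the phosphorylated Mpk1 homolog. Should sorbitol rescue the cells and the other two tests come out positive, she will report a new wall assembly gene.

These tests are customarily taken as evidence of faulty assembly, but they detect wall stress without identifying its source. Diploid Saccharomyces cerevisiae lacking RGC1 and RGC2 meets every criterion because it retains glycerol, and it digests slowly in Zymolyase. Whether Kluyveromyces can behave similarly is unproven, so she should start by comparing intracellular glycerol per A600 and Zymolyase lysis with the parent's. Several-fold excess glycerol calls for deleting the GPD1/GPD2 counterparts and retesting, with a known wall mutant as a control for nonspecific rescue. Normal glycerol sends her on to wall or signaling defects.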